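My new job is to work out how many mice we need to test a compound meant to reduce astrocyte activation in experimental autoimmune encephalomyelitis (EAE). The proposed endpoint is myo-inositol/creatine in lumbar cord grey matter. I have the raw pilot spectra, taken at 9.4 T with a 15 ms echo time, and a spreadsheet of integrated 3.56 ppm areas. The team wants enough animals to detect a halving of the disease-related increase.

Before I calculate anything, I need to know what those areas measure. In this tissue glycine appears to outweigh myo-inositol at 3.56 ppm, and integration lumps them together. The increase is probably glycine, so the compound could calm astrocytes without moving our endpoint.

I will therefore refit the pilot with both metabolites in a sequence-matched basis, extending to 4.2 ppm to catch myo-inositol at 4.06 ppm. I will use only well-placed voxels with water lines no wider than about 28 Hz, and check creatine against water. Dropping glycine should worsen the residual at 3.45–3.65 ppm. Since the assignment rests on limited evidence, I also want phantoms and a few 30 ms scans, where glycine should outlast myo-inositol.

Then I will count, by group, the estimates with Cramér-Rao bounds within about 15%. If myo-inositol mostly fails, its change is unknown and I cannot base a sample size on it. I will propose powering the astrocyte question on staining, with glycine as a separate metabolic endpoint.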